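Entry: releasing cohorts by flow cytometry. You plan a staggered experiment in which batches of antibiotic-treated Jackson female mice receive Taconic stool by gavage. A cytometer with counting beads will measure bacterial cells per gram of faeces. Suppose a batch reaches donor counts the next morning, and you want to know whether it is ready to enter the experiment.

Releasing mice on cell counts is customary, but numbers recover even without a transfer. In these recipients, donor-like stool composition takes about a week after gavage, against one day of living with a Taconic donor.

For urgent batches, co-house and leave the donor in place. Try each transfer direction beforehand in a few mice for four weeks, because gavage can fail one way and co-housing may not help. Hold any gavaged batch for at least a week, and release it when 16S comparison with untreated mice of both colonies confirms donor-like composition.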